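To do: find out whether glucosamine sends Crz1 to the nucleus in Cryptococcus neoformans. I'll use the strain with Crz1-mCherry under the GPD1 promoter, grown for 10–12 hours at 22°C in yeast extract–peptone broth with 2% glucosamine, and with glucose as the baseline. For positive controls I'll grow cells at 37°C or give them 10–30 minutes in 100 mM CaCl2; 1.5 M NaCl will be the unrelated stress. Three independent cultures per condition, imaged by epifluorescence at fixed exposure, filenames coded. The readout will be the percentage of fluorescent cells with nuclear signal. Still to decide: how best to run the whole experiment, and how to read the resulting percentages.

The GPD1 promoter will give more Crz1 than normal, so could that create the response? Nuclear entry depends on dephosphorylation by calcineurin, and excess protein would most plausibly raise the resting nuclear signal or blunt a shift. The same construct is present in every condition, so either effect would show up in the glucose and positive controls. If glucose cells stay largely cytoplasmic, calcium and heat drive entry, and salt does not, the reporter is being regulated properly and is suitable for this question.

I'll split each of the three independent cultures across all conditions and harvest at similar densities. Everything except the heat control stays at 22°C, including during mounting, because warming itself activates calcineurin. The calcium and salt treatments will use glucose-grown cells, timed so that imaging follows promptly.

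Before decoding any files, I'll define nuclear signal as clear enrichment over the surrounding cytoplasm, using a DNA stain to locate the nucleus so that cytoplasmic puncta aren't counted. Exposure will be set to avoid saturation. I'll choose fields in transmitted light and score at least 100 fluorescent cells per culture and condition. Each culture supplies one percentage, giving three replicates, and I'll plot all three with the mean and compare each treatment with its matched glucose sample.

The experiment can go ahead with this strain. If glucose and NaCl give low percentages and the positive controls give high ones, a consistent rise in glucosamine means that growth on glucosamine drives Crz1 into the nucleus, even if the rise is smaller than with calcium. A value near the glucose baseline, with working positive controls, means there is no detectable accumulation at 10–12 hours. If the positive controls fail to separate from glucose, I'll repeat that run.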